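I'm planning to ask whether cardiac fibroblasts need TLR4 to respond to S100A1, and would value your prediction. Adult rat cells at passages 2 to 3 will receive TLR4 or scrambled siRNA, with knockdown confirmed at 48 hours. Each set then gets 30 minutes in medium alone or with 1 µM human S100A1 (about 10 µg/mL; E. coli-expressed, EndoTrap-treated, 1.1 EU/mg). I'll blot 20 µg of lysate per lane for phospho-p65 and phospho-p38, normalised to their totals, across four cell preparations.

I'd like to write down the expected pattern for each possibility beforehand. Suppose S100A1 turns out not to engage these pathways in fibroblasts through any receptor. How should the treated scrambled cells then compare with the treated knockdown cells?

Let's follow a fibroblast through this. It spends 48 hours with siRNA, keeping or losing much of its TLR4, and then meets a protein that, by our assumption, cannot switch on either pathway. Could it notice the accompanying endotoxin instead? That would favour the scrambled cells and mimic TLR4 dependence. We have 0.01 mg/mL protein at 1.1 EU/mg, giving 0.011 EU/mL, or roughly 1 pg/mL of LPS. A fibroblast generally needs something near nanograms per millilitre to give a clear phosphorylation signal on a blot, so we are roughly a hundredfold to a thousandfold short.

In the first few minutes, our cell also feels cooling, shear and fresh medium, which can briefly raise phospho-p38. Some of that may linger when we lyse at 30 minutes, but the cell feels it with or without TLR4, as do its medium-only neighbours. Any remaining transfection stress is likewise shared by both sets.

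So we should write down that treated scrambled and treated knockdown cells will look about the same, with phospho-p65 and phospho-p38 ratios at their respective medium-only baselines. Each should show a fold change near one, because there is no induced signal for the knockdown to remove.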